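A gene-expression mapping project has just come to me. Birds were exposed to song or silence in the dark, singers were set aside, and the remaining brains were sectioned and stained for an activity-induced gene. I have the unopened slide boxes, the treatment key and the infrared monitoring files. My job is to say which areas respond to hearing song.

What else differed between these groups? Song can make birds hop with the lights out, and movement drives these genes in tissue bordering the song nuclei. A plain subtraction would give me hearing and movement together.

So the boxes stay shut while I score hops, steps and wing movements from muted, coded video, including the hour before each session. Lacking a validated cutoff, I will take one from resting controls. Only awake, nonsinging birds beneath it enter the main comparison, whichever treatment they had. Areas where those listeners exceed those controls count as hearing-responsive. Movers get their own analysis, and anything induced only in them is movement-associated.

I should warn the lab that half the listeners or more could drop out. That is a loosely supported guess until my scoring gives the retained fraction p. Ending with n listeners takes about n/p birds, which may mean another cohort. I will also report every exclusion, since the birds I keep may be the less responsive ones.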